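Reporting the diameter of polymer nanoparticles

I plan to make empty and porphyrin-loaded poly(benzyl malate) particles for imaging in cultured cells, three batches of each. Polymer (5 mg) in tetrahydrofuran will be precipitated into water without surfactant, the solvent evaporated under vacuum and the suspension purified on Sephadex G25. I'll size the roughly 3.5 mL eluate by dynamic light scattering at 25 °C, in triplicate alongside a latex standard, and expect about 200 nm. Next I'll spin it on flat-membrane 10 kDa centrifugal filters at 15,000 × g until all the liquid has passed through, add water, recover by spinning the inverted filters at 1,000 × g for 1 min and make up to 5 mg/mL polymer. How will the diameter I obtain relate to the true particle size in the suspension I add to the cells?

Your diameter will describe the Sephadex eluate, and it will probably underestimate the size of what you add to the cells. Expect the final suspension to be broader and to contain aggregates, possibly micron-sized, alongside any surviving 200 nm particles. How large the shift is can only be found by measuring it.

The reason is that you size the particles before the step most likely to change them. Concentrating from roughly 1.4 to 5 mg/mL would be mild if they stayed suspended, but spinning at 15,000 × g until all the liquid has passed packs them into a cake on the membrane. These hydrophobic particles have no surfactant coat and are kept apart mainly by surface charge. Forced into contact and drained, they are likely to stick, and may partly fuse if the rotor warms enough to soften the polymer. Adding water and spinning the inverted filter for a minute collects loose material but does little to separate stuck particles.

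Some polymer may also stay on the membrane, so a concentration calculated from the starting 5 mg could be too high. The latex standard and replicate batches can't reveal either change, because those measurements all come earlier. Nor can you assume that empty and loaded particles will aggregate equally. This matters for imaging because clumps settle onto cells faster and are taken up differently.

Repeat the light scattering on each final suspension, and ideally after dilution into culture medium, and report that diameter with its polydispersity and distribution. Check recovery too, for example by drying and weighing an aliquot. If the size has grown, concentrate at lower speed and stop at about 1 mL without letting the membrane run dry, or use the eluate directly if it is concentrated enough for your dose.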